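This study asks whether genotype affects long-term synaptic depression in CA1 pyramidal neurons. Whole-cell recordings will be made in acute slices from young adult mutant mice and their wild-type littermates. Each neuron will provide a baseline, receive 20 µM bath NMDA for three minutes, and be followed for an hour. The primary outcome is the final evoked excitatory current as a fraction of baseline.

The genotype comparison depends on which neurons reach the endpoint. When NMDA is merely washed out, some cells remain irreversibly depolarized. Excluding them could select resistant neurons to a different degree in each genotype, so the problem will be addressed during acquisition.

At the end of NMDA delivery, perfusion will pass directly to 100 µM APV for five minutes, then to ordinary ACSF. Blocking the receptors ends the stimulus without waiting for the agonist to clear, and still allows depression. Lines will be primed and their delays matched. The ACSF will include 1.3 mM Mg²⁺ and 1 mM ascorbate at every stage.

Within each genotype, normalized currents will be compared with those of time-matched cells given only APV. For planning, we expect wild-type responses to fall by roughly a third and control responses to drift slightly.

Evidence for the washout problem is qualitative, and the individual contributions of APV, magnesium and ascorbate are unknown. We will therefore report failures to repolarize for every group alongside the primary outcome.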